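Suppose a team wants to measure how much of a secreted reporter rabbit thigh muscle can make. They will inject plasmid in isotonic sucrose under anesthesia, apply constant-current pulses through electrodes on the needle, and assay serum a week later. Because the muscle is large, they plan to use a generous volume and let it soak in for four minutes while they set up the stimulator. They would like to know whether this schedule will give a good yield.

**1. Which part of the schedule puts the yield most at risk?**

The soak does. In living mouse muscle, sucrose lowers local conductance, but the drop is gone within five minutes, and delaying constant-current pulses by just one minute roughly halves expression. A generous volume cannot be relied on to hold conductance down. The size and speed of the effect in rabbits are unsettled, so the team should work on the assumption that waiting is costly there too.

**2. Why might identical current settings give different results at different times?**

The stimulator fixes the current, I, while the voltage follows V = I/G, where G is conductance. With the electrodes in a fixed arrangement, the electric field scales with voltage. As G climbs back, the field therefore weakens even though the displayed current is unchanged. This is a likely reason for the lost expression, although dispersal or breakdown of the DNA may contribute. Pulsing promptly deals with all three.

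**3. What should the team do, in order?**

They should program the current, pulse train and voltage limit and attach the leads before the needle enters the rabbit. They then insert, inject, center the electrodes in the bolus and pulse at once, recording the voltage and calculating G = I/V.

Because the species and volume are new, they should also measure G at one fixed current at baseline and at 0, 1 and 5 minutes after injection, using separate muscles. An absent drop points to a need to check placement, leakage and salt in the DNA. A lasting drop would justify comparing expression with and without a delay before permitting one. The result to expect is a drop followed by a rebound, and on that result they should leave out the soak for good and pulse every rabbit immediately after injection.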